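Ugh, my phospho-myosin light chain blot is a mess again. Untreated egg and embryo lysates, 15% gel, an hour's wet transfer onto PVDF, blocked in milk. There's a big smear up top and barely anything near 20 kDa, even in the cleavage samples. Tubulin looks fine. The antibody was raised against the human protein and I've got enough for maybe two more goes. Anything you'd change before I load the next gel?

I'd change the sample preparation, transfer and block together before using more antibody. My best bet is that you're losing a weak phospho signal, which good tubulin doesn't rule out because it is larger, abundant and detected regardless of phosphorylation.

- Protect the phosphate, which disappears quickly during lysis. Put dejellied, pelleted embryos straight into ice-cold 10% TCA, wash the precipitate three times in cold acetone, and dissolve it in SDS sample buffer with fresh DTT without overdrying. Spin hard and load 20 to 30 µg. This may also reduce the smear if it comes from jelly or aggregated yolk.

- Keep the light chain on the membrane. Use 0.2 µm PVDF and transfer buffer with 20% methanol and no SDS, and try 30 to 45 minutes at 100 V in the cold.

- Replace milk with 3 to 5% BSA in TBST for both blocking and primary, since milk can interfere with phospho antibodies. Incubate overnight at 4°C at the recommended dilution, often 1:1,000.

Do a rehearsal without primary first. Stack two membranes and stain both with Ponceau. Small proteins on the second mean you should shorten the transfer. Then probe with secondary alone, and if the smear appears, dilute or replace the secondary.

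Also compare the region around human Ser19 with your species' light chain. It is well conserved, so cross-reactivity is likely, but checking is free.

On the real gel, include mammalian cells treated with 50 nM calyculin A for 15 minutes, plus calyculin-treated embryos. If only the mammalian lane works, suspect species recognition or embryo extraction. If both work but untreated embryos are blank, load more and time collection tightly around furrowing. If neither works despite good transfer, suspect the antibody or detection reagents.

To stretch your supply, probe just the 12 to 30 kDa strip in 1 to 2 mL in a sealed bag, and save the solution. The fallback is a Phos-tag gel with a cross-reacting total light chain antibody.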